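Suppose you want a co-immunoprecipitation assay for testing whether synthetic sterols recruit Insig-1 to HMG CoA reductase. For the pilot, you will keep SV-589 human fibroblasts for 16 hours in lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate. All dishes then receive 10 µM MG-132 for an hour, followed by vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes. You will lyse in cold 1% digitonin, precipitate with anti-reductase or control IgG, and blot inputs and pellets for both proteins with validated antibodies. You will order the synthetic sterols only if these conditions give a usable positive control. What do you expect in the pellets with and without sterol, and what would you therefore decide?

Sixteen hours in lipoprotein-poor serum with compactin should leave these cells with abundant reductase and little regulatory sterol. Insig-1 is less straightforward. Depletion drives its transcription through SREBP, but also makes the protein turn over quickly, so endogenous Insig-1 could limit the signal.

That makes the MG-132 timing important. A few minutes would rescue little, while many hours would stress the cells and drain free ubiquitin. An hour of pretreatment, continuing through the sterol incubation, should let a rapidly synthesized protein accumulate in both arms. It should also protect reductase from destruction after recruitment.

Could the mevalonate spoil the comparison? At millimolar levels it could supply enough sterol intermediates to promote binding in vehicle dishes, along with geranylgeranyl products that encourage reductase extraction from the membrane. With none, prenylation and cell health would suffer. At 50 µM with compactin, I expect maintenance of essential isoprenoids with little sterol production. Degradation might be submaximal, but that favors catching the complex.

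The oxysterol works out to about 2.5 µM, which should be comfortably active without gross membrane disturbance. A very brief exposure could precede binding, and a long one could lower Insig-1 synthesis by shutting down SREBP. Forty-five minutes should fall between those limits. Scap will compete for Insig-1, but with reductase so strongly induced I doubt it will take everything. Cold digitonin is well suited to preserving membrane complexes, and although it binds cholesterol, that alone gives me little reason to expect this assembled complex to dissociate.

I expect similar amounts of reductase in both specific pellets, with Insig-1 faint or absent after vehicle and clearly enriched after 25-hydroxycholesterol. The IgG pellets should contain essentially neither. I would run the pilot unchanged and order the synthetic sterols once that pattern appears, checking only that Insig-1 enrichment per recovered reductase exceeds any rise in its input. I am fairly confident of a usable positive control, though less sure how strong the endogenous band will be.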